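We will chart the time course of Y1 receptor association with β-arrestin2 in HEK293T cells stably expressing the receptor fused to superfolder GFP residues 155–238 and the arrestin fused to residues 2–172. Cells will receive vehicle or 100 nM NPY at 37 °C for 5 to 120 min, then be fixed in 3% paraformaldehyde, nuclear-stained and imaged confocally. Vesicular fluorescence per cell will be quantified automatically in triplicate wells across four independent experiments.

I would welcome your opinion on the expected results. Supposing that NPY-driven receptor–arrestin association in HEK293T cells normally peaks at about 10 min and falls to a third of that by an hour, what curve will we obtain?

Once the superfolder GFP fragments refold together, they are effectively inseparable over this timescale. Each fluorescent receptor–arrestin pair is therefore trapped, and the signal records cumulative association. Reproducing a two-thirds fall by an hour would require rapid destruction of these stable complexes, which is unlikely.

Expect vesicular fluorescence to rise above vehicle after a short lag for chromophore maturation and internalisation, continue climbing past 10 min, and plateau at roughly 30 to 60 min, remaining high at 120 min. The true peak and decline will be missed, so the plateau would not demonstrate sustained natural association. Keep this assay for quantifying overall recruitment, and measure the time course with a reversible method such as live-cell BRET.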